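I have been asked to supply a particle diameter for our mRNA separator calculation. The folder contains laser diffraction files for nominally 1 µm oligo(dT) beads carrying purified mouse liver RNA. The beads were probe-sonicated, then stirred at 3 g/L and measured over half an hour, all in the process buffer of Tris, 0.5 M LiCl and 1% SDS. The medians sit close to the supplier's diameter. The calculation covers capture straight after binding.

My first question is whether these files describe what the magnet will receive. I would doubt that if the loaded beads had been transferred to deionized water. There they can agglomerate to roughly 3–6 µm within minutes despite stirring, which makes them look easier to catch than single beads.

These beads, however, were in the binding buffer throughout. Freshly dispersed loaded beads remain near 1.1 µm in that mixture of salt and SDS, probably because the detergent stabilizes them. A median near the nominal diameter is therefore what I should expect, and I can take it at face value.

I will do the normal workup. I will check the blanks and fit residuals, average the repeat distributions, and report the volume median with the tenth and ninetieth percentiles. The median goes into the capture calculation, and the lower percentile shows how much margin the smaller beads need. I will record the buffer and bead concentration beside the result and send it on. This job needs no further experiment.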